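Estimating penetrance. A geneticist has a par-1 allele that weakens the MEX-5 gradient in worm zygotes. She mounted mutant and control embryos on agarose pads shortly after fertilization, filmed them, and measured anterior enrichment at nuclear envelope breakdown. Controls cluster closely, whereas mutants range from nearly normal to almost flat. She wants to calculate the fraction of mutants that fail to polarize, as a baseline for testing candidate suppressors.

Counting mutants below a threshold assumes that their spread belongs to the genotype. These embryos, however, established polarity while flattened by a coverslip, which can make weak polarizers behave inconsistently. Tight controls do not exclude this, since wild type generally tolerates the pressure. An apparent suppressor might simply have been mounted at a different age.

The baseline should come from embryos that polarized in the uterus. Stage each slide by transmitted light as soon as it is covered, and admit zygotes only if the maternal pronucleus has already begun or completed its journey toward the paternal one. The presence of two pronuclei does not establish this. Discard younger and uncertain cases instead of letting them age on the pad, and treat every strain alike.

At envelope breakdown, calculate (A − B)/(P − B), using anterior and posterior means and the background of untagged embryos. Penetrance is the fraction below a threshold chosen in advance, guided by par-1 RNAi embryos, which should lie near one.

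Support for the restriction is limited to one mutant, with no reported effect size or direction. The old values therefore cannot be corrected, but comparing them with the new ones helps reveal whether this allele is affected.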